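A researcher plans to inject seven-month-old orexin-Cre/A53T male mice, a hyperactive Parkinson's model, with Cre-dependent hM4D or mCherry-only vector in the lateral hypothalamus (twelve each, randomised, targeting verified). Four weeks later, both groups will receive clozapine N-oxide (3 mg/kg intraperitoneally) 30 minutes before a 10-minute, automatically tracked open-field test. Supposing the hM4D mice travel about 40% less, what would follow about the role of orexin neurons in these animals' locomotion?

The obvious reading is that orexin neuron activity helps sustain locomotion in these hyperactive mice. Cre restricts the inhibitory receptor hM4D to orexin neurons, clozapine N-oxide (CNO) activates it, and the animals move less.

What could undo this is that some CNO is converted to clozapine, which can reduce movement through the animal's own receptors. For that to explain the result, however, it would have to act more strongly in the hM4D group for reasons unrelated to hM4D. Both groups have the same genotype, undergo the same surgery, and receive 3 mg/kg at the same interval before testing, with allocation randomised. Any direct sedation is therefore shared by the mCherry controls, and the 40% reduction is measured on top of it. Clozapine that acts on hM4D itself simply produces the intended inhibition of the targeted neurons.

With twelve mice per group and automated tracking, a difference this large should be distinguishable from ordinary open-field variability. It would mean that acutely inhibiting orexin neurons substantially lowers distance travelled, although it would not by itself establish that these neurons originally caused the hyperactivity.

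The straightforward interpretation holds: ongoing activity of lateral hypothalamic orexin neurons supports a substantial part of the open-field locomotion of these A53T males.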